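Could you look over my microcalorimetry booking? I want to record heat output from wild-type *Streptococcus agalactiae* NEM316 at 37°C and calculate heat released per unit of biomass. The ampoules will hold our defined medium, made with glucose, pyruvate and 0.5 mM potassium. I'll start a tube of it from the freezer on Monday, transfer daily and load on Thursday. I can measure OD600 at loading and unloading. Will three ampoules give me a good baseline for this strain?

Three is a sensible start if they come from separate colonies, but the daily transfers matter more. In that medium, NEM316 becomes enriched within three cultures for mutations in *fabT*, which encodes its fatty acid synthesis repressor. You could be loading a mixed population on Thursday, and the calorimeter would simply sum its heat. Don't assume that cutting back to one overnight avoids this.

Before the booking, passage three cultures in your medium and three in Todd Hewitt broth. Amplify and Sanger-sequence *fabT* from the freezer stock and from all six at the first and third passages. Use cells spun straight from the liquid, as one colony represents only one member of the population.

A substitution in part of the population gives two peaks at one position, and a frameshift gives overlapping reads downstream. To estimate the mutant proportion, divide the mutant peak's height by the two heights added together.

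Keep your plan if all the traces are clean. Go back to a verified colony if the stock or Todd Hewitt cultures show mutants. If they turn up in defined medium alone, try this first:

1. On Wednesday, put three colonies into separate tubes of Todd Hewitt.
2. On Thursday, dilute into fresh broth, grow to roughly OD600 0.4, and set aside a pellet from each.
3. Wash twice in defined medium and load at roughly 0.05.
4. Let adjustment happen in the ampoule and report that delay separately. If you also want a growth rate, follow a parallel tube and fit the linear part of log OD.
5. Record generations as log2(unloading OD/loading OD), adding any other growth in defined medium.
6. Pellet each ampoule's contents afterward and sequence *fabT*, since a late switch is not yet a demonstrated cure.

Calculate your baseline from the ampoules whose traces match their starting pellets.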